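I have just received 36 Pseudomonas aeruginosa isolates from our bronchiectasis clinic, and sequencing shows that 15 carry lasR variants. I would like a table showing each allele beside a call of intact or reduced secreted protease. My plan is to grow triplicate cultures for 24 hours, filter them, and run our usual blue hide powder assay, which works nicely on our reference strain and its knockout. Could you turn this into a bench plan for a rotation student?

Change the substrate before your student starts, and base the table on casein and elastin together. A clinical lasR mutant can lose two thirds or more of its activity on these proteins yet look normal on hide powder. Your reference knockout cannot rule this out, because the failure depends on strain background. Casein reports on several LasR-regulated enzymes, including AprA, LasB and protease IV, while elastin mainly reports on LasB.

Grow the triplicates identically, record OD600 at harvest, and dilute the filtrates with medium to a common density equivalent. Freeze single-use aliquots. Each run needs uninoculated medium, filtrate held at 95°C for 10 minutes, and isogenic parent and mutant pairs. Borrow clinical pairs if possible.

Have the student load 30 µL of each filtrate onto a 6 mm paper disk on skim milk agar, incubate for 16 hours at 37°C, and record the cleared diameter minus 6 mm.

From the same filtrate, add 100 µL to 10 mg of Elastin-Congo Red in 900 µL of buffer (100 mM Tris, 1 mM CaCl₂, pH 7.5). Shake at 37°C for a fixed time between 6 and 18 hours. Spin down the solids, read A495, and subtract the blank.

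Run a wild-type dilution series in both assays to find the usable range and translate readings into relative activity. Half the zone does not mean half the enzyme.

There is no universal cutoff, so keep the isolates coded and draw each threshold in the gap between proficient and deficient controls, leaving room for scatter. Two retained activities mean intact, and two low activities mean reduced, even if hide powder reads normal. Repeat marginal or mixed results, listing the substrates separately if they still disagree.

Finally, uncover the genotypes. For mismatches, metallic sheen and low 3-oxo-C12-homoserine lactone support LasR deficiency. Leave confirmed exceptions in the table, since alleles and regulons vary, and the evidence is too limited to promise that these assays catch every mutant.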